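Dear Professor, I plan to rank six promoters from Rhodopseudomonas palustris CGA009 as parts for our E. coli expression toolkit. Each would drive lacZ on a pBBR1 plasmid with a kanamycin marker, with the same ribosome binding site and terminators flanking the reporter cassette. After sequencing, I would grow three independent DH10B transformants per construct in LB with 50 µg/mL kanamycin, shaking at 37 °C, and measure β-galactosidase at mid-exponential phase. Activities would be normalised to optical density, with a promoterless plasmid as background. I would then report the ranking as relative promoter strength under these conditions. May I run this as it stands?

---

These promoters come from a GC-rich alphaproteobacterium, so my first thought is that E. coli may recognise them poorly or lack their usual regulators. That would undermine a claim about their strength in Rhodopseudomonas. But they are intended as E. coli parts and will be tested in E. coli, so weak activity would be a valid and useful result.

Next I ask whether the enzyme signal could come from anything other than the inserted promoter. DH10B has no functional β-galactosidase of its own. It carries the fragment used for alpha complementation, but any contribution involving the backbone would appear in the promoterless control. Flanking terminators limit transcription entering from the vector, and the same control measures what remains.

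Could the constructs differ for reasons other than transcription? Different start sites may give different leaders, affecting message stability or translation despite the shared ribosome binding site. For a toolkit, that is part of the output delivered by each fragment in this cassette. A very strong promoter could burden the cells or shift plasmid abundance, but pBBR1 has a moderate copy number, selection is maintained, and sampling at mid-exponential phase with density normalisation makes the cultures reasonably comparable. Sequencing and three independent transformants guard against an aberrant clone.

The backbone replicates in E. coli, and kanamycin at 50 µg/mL in LB at 37 °C is routine. None of the growth requirements of the source organism applies, since only its DNA is present.

I see no likely hidden failure, and the proposed claim is properly limited to the conditions tested. Yes, run it as it stands.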